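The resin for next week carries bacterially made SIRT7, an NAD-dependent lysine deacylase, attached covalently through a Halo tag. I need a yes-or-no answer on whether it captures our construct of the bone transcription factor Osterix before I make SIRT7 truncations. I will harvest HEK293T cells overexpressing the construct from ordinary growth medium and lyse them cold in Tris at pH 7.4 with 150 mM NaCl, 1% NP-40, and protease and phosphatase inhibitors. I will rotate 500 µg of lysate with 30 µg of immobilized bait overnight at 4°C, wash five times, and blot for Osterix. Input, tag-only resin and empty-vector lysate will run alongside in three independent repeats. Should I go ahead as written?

SIRT7 needs NAD for catalysis, and none is being added, so does that threaten capture? Sirtuins can generally bind their substrates before NAD enters, and docking through other protein surfaces need not involve catalysis at all. Scarce NAD would also limit turnover of any acylated Osterix on the resin. Could Osterix lose its modifications in lysate without deacetylase inhibitors? Some loss is possible, but dilution and cold slow those enzymes, and nothing here indicates that binding requires a particular acyl mark. I see no reason to alter the medium or buffer.

Would bacterial SIRT7 provide enough functional bait? The Halo fusion is roughly 80 kDa, so 30 µg is around 375 pmol. If Osterix made up a generous 0.1% of the lysate, that would be 0.5 µg, or about 10 pmol. Even with only a tenth of the bait properly folded, it would remain in excess. Physiological salt and nonionic detergent usually preserve such interactions, while covalent attachment keeps the bait in place through five washes. A fleeting complex could wash away, but truncation mapping needs one that survives this handling anyway.

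Will a nuclear transcription factor dissolve in this buffer? Some may stay with chromatin, although overexpression usually leaves a useful soluble pool in 1% NP-40. The input lane shows directly whether Osterix was available, so failed extraction would not masquerade as failed binding.

Could a positive band be misleading? Overnight incubation allows sticking to beads or Halo, which the tag-only resin measures. Antibody recognition of bait or unrelated cellular proteins would appear with empty-vector lysate. Another protein or nucleic acid could bridge the partners, but that would matter for a claim of direct contact, whereas the question here is whether the resin captures this construct from lysate. Three independent repeats should show whether it does so dependably.

Yes, go ahead as written. I am reasonably confident that the experiment will give an interpretable answer before you make the truncations.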